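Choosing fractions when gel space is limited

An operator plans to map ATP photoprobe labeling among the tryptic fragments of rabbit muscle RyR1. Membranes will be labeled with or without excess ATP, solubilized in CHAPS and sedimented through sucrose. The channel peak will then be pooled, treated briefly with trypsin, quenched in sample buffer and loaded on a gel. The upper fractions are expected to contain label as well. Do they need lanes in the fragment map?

Background: Fractions outside the peak matter when RyR1 is cut before centrifugation. Most of its heavily labeled 70-kDa C-terminal fragment can then remain high in the gradient while the nicked channel sediments normally, and a map made from the peak undercounts that region.

Assessment: In this procedure, trypsin is added after the peak has been collected. Each subunit crosses the gradient as one continuous chain, so there is no tryptic fragment to leave behind. The digest then goes directly onto the gel, and any piece that comes loose is loaded with the others. Label in the upper fractions is unsurprising, since muscle membranes contain other ATP-binding proteins, including the calcium pump.

Action: Pool the channel peak from each gradient, digest the competed and uncompeted pools identically, and run them side by side. Identify the labeled fragments and obtain specific labeling per unit protein by subtracting the label-to-stain ratio with ATP from that without it. Proceed with the peak alone, and give the upper fractions no lanes in this map.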